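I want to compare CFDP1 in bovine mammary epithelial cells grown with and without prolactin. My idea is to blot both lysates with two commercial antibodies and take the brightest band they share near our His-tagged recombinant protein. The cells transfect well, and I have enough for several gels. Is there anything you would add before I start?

Add a knockdown, because that bright shared band could be another protein. In mouse, limited evidence from unquantified blots of one depleted line puts Cfdp1 around 45 kDa and makes the 50 kDa signal near the standard probably off-target. Check the bovine position yourself.

Deplete CFDP1, confirm the transcript loss, and load control and depleted lysates equally. Use antibodies against unrelated regions. Compare prolactin treatments using whichever band, even a faint one, fades with all of them under uniform total protein staining. Should none fade, leave it unidentified.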